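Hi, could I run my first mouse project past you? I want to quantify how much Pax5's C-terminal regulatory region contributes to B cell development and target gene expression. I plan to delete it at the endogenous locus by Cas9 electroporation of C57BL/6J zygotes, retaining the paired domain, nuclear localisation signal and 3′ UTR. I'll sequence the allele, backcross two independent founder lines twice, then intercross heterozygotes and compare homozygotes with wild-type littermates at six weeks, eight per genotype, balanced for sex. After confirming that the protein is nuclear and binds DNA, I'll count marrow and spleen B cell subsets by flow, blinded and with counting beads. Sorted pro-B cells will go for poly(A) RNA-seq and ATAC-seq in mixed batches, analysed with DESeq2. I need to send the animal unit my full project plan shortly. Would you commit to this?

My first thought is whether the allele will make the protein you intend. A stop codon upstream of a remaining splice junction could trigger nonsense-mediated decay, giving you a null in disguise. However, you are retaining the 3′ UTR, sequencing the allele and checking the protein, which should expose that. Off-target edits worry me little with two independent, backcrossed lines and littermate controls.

Could there instead be too much protein? Showing that it is nuclear and binds DNA says little about its amount, and B cell development is sensitive to Pax5 dose. A transcription factor can regulate its own gene, but reasoning cannot tell us whether this deletion would move expression up or down. Limited experimental evidence suggests that removing much of the C-terminal region can double or triple the protein, possibly through lost self-repression. The surplus partly makes up for the weaker activity, so your homozygotes risk understating the region's contribution.

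The smallest check is intracellular flow on stage-matched pro-B cells, using an antibody against a retained region. Subtract background and divide the mutant signal by the wild-type signal. A ratio near one means homozygotes are a fair comparison. Around two or more, mice carrying one deletion allele over a null should be closer to normal dosage. With only a slight rise, one copy may undershoot, and those mice should also be compared with null heterozygotes.

Waiting for that answer before breeding would cost months, so put a null line in the animal plan now. Cross it, as heterozygotes, with your deletion heterozygotes alongside the planned intercross, aiming for eight mice per genotype. Measure protein before sequencing, and use the mutant genotype nearest wild-type abundance for the main comparison.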